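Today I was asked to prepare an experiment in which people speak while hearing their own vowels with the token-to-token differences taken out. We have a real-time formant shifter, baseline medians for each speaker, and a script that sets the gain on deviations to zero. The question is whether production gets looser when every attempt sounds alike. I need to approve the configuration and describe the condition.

Zero is only my request. The shifter's estimation and filtering errors could leave around half the natural deviation, although that figure comes from just one implementation. I'll record input and output in a pilot, extract formants with an independent offline tracker, and compare identical vowel windows. For each speaker, I need mean output distance from the baseline median divided by mean input distance, in cents. That ratio will guide the setting and go in the methods. Until it proves negligible, I'm calling this condition partial attenuation.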